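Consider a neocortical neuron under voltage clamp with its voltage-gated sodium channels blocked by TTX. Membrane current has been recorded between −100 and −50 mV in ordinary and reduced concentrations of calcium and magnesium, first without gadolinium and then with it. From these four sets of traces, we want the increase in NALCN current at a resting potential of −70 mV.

Subtracting between baths isolates the divalent response, and subtracting again isolates its blocked portion:

D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Anything sensitive to both treatments survives. That can include a voltage-dependent outward current, U, so

D(V) = g(V − E) + U(V),

where g is the added NALCN conductance and E is about 0 mV. At rest, the terms have opposite signs. Thus D(−70) understates NALCN and can even vanish. Support for U is limited, so look for its signature, a reversal well below E.

U appears minimal at −100 mV, giving g ≈ D(−100)/(−100). Check that D(V)/V approaches a constant there. It follows that

ΔI_NALCN(−70) ≈ −70g = 0.7 × D(−100).

Fitting all voltages would put U back in.

The last equation requires the same g at both potentials. In expression systems, NALCN conductance can fall with hyperpolarization, and the true resting current would then be larger by g(−70)/g(−100). The result is therefore an approximation that provides no upper limit. Present it alongside D(−70).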